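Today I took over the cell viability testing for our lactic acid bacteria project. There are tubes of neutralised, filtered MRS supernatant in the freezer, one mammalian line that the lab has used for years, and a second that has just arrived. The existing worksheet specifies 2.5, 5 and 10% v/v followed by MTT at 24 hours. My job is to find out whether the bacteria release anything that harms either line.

If I simply followed the worksheet, I could blame the bacteria for damage done by their growth medium. Even its lowest dose is close to the roughly 3% MRS that can halve the signal in BEAS-2B. Other lines, such as H69, take ten times more. Few lines are well characterised, so I have to measure where ours fall. Dividing by a half-dead broth control would not make the answer trustworthy.

I will run sterile, pH-matched MRS beside the supernatant at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625% on both lines, under our normal assay conditions. If either shrugs off 4%, I will continue towards 40%.

Viability will be 100 × (treated − blank)/(untreated − blank). The last broth dose that preserves about 90% marks each line's upper limit. Only up to there will I divide supernatant viability by broth viability, and the more delicate line will set the dose for comparing them. Should the two curves lie together, my conclusion will be that I detected no harm beyond that of MRS.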